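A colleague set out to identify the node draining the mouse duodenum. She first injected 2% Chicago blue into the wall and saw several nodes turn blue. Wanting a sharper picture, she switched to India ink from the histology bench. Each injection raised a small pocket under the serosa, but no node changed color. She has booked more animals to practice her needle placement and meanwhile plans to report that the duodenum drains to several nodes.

Her pockets show that the needle was already in the right layer, so she should change the tracer before spending animals on practice. India ink, like graphite, stays in the intestinal subserosa without visible drainage. The blue result cannot support her report either, because Chicago blue and Evans blue at 2% spread along the bowel and node chain, making the territory look too large.

She needs black Chinese calligraphy ink, which holds its position while marking the node within seconds. Sharing carbon as a pigment does not make the two inks interchangeable. AMI is known to work, although the ranking comes from visual observations of one brand apiece. She should therefore pilot her supply undiluted in the ileum and require a compact deposit, a dark lymphatic and a dark node by one minute.

For the duodenum, she should expose the nodes, begin recording, and inject 10 µl through a horizontal 29G needle with the bevel up. She can then trace the vessel and take a photograph at one minute. The expected destination is the most proximal of the four small-intestinal nodes.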